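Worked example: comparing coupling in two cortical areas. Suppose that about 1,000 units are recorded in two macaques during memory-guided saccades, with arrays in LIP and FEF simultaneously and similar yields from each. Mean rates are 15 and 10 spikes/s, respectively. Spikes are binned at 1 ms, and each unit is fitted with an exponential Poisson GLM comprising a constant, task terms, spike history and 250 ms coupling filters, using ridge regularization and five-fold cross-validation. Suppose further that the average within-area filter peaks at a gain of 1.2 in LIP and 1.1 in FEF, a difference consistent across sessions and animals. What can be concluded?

Besides any difference in coupling, the areas differ in firing rate, so the first question is whether that enters the fitted gain. In an exponential GLM, the constant absorbs baseline rate, and a coupling filter describes the proportional change following one spike in another unit. Higher rates produce more chance coincidences, but the model already expects those. Firing at 15 rather than 10 spikes/s does not by itself raise the gain.

Ridge shrinkage need not cancel so neatly. Information about a coupling weight scales roughly with the product of the two rates, giving LIP about 2.25 times as much, so FEF weights could be pulled further towards zero. The log gains are about 0.18 and 0.095, however, and explaining that nearly twofold ratio would require the penalty to overwhelm the data in both areas. As a rough estimate, an hour at 10 spikes/s supplies several thousand spike pairs per 10 ms of lag, corresponding to a standard error near 0.02 on the log scale. With effects of this size, a cross-validated penalty should shrink them only modestly. It may exaggerate the difference somewhat, but is unlikely to create it. Refitting after thinning LIP spikes to match FEF would quantify that contribution.

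Shared input from unrecorded neurons also contributes to the filters and need not be equal between areas. Simultaneous recording, similar yields and task terms make the comparison fair in behaviour and sampling, but cannot remove that input. This limits the mechanistic interpretation without undoing the statistical difference.

The supported conclusion is that the sampled LIP population has stronger average within-area functional coupling than the FEF population during this task. At the filter's peak, a spike predicts about a 20% increase in another unit's rate in LIP, against 10% in FEF. Firing rate alone is an unlikely explanation, although the result does not by itself demonstrate stronger synaptic connections.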